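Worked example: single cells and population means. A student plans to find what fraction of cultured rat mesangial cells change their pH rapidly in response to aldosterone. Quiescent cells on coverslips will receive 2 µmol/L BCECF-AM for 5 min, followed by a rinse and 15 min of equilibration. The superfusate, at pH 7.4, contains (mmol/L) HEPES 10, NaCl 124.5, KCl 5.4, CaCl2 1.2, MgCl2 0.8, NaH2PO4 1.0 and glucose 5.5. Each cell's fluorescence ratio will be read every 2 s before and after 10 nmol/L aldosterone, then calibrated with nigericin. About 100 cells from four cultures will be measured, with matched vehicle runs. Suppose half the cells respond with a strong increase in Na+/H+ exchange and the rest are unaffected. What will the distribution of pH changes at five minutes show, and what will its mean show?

Each cell is compared with its own baseline, so differences in dye loading largely cancel in the ratio. The calibration differs more, because nigericin equates internal and external pH only when potassium is matched across the membrane. A mismatch mainly offsets both readings equally and drops out of the change. A slope error wouldn't cancel, but even a rough 10 to 20 percent error would only rescale the responses, without turning responders into nonresponders.

Bleaching, dye leakage and solution switching could differ between early and late readings, but your vehicle runs share these. Drift and noise of roughly a few hundredths of a pH unit would have to approach the response to blur the groups. With no added bicarbonate, buffering is low and bicarbonate transporters contribute little, so strong exchanger activation should give a clear rise, roughly 0.1 to 0.2 units.

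You should therefore see two groups, with about half the cells overlapping the vehicle distribution near zero and half shifted alkaline, probably with more spread. The vehicle-corrected mean will be about half the responders' rise, roughly 0.05 to 0.1 units, and may describe few actual cells. The distribution gives you the responding fraction, whereas the mean alone can't distinguish this from every cell responding modestly.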